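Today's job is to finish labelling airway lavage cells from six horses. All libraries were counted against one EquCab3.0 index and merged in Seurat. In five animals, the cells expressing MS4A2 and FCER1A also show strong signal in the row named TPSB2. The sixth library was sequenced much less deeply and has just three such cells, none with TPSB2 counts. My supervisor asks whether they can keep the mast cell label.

I should treat this as a routine question of depth and cell quality, and judge the three cells by several markers together.

Missing tryptase in a horse does bring a naming problem to mind. In one EquCab3.0 annotation the gene appears to be labelled RET, which makes the expected symbol look absent from every sample counted with it. In that case I would inspect the cluster's unexpected top markers and check their encoded proteins. But our TPSB2 row already has strong signal in the right cells in five animals, and all six share an index. The gene cannot have a different name in only the sixth library, so there is nothing to rename.

I will compare total counts, detected genes and mitochondrial fraction with those of the other mast cells, then look at LTC4S, HPGDS and GATA2 and check for doublets. If the cells pass and the markers agree, they keep the label. I will report tryptase as undetected at low depth, without drawing any biological conclusion from three cells.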